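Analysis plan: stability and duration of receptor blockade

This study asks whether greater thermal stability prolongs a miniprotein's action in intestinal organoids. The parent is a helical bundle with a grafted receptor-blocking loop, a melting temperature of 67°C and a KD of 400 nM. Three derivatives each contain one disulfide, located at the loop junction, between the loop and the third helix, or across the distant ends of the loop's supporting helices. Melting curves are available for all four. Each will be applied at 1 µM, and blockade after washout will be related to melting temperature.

Binding will be measured for each construct before any effect is attributed to stability. In particular, the distant disulfide will not serve as a stability-only control. By realigning helices in an already folded bundle, it could raise affinity more than tenfold, exceeding the effect of either nearby bond. Higher starting occupancy or slower release could then prolong blockade without any difference in protein survival. Precedent is scant, so neither a gain nor its absence will be assumed.

Preparations will first be checked for covalent dimers. All four proteins will be screened together between 5 nM and 50 µM, then retested in twofold steps around their individual KD estimates. Dissociation will be followed until the decay can be fitted.

Doses will be set to the same multiple of each measured KD, replacing the common 1 µM dose. A free concentration of nine times KD gives 90% equilibrium occupancy. Blockade duration will be compared with the complex half-life, ln 2 / koff, as well as melting temperature. If these rise together, we will report that four constructs cannot separate their contributions.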